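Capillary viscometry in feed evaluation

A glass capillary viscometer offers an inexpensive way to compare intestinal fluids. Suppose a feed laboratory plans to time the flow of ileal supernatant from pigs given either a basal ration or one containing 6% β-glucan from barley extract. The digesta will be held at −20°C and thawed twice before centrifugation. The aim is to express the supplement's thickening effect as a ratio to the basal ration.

Most analysts would simply time each thawed supernatant. Yet in this material the diets differ little until heated, when the extract gives several to nearly a hundred times the control viscosity. Changing instruments should not be expected to remove that discrepancy.

Time both groups' supernatants, heat them for 10 minutes at 80°C, cool to the original bath temperature and time them again. Heating roughly doubles control viscosity, so the heated ratio needs a heated denominator. Neither ratio is proven to describe the living intestine. Publish the two together, each with its preparation stated.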